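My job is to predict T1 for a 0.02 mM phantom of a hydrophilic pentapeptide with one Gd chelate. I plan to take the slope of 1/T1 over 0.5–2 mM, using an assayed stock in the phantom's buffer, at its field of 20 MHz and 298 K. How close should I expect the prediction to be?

I would be deciding beforehand that one number describes every concentration. A fit bends its estimates to honour such decisions. Memory researchers who preset how many spots attract remembered dot positions can likewise get spots in the wrong places.

My slope would reflect the strongest tubes. Even short peptide chelates can be twice as effective near 2 mM as near 0.02 mM, probably through self-association. If mine behaves so, the phantom's T1 will be longer than predicted.

I'll extend the series to cover 0.02–2.5 mM, repeat the blank and weakest tubes, and divide each excess rate by its concentration. Only if those r1 values agree will I use one slope. Otherwise I'll predict from the value at 0.02 mM.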